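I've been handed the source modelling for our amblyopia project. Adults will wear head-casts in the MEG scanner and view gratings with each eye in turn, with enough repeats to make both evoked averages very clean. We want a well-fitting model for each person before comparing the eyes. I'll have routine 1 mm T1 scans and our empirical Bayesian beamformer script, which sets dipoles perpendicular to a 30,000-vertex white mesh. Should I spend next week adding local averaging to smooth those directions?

The clinical question is new to me, but the measurement is still a clean visual evoked field with a head-cast and this beamformer. Averaging white-surface normals would buy me next to nothing in fit, and so would borrowing them from the dense mesh. What helps nearly every participant is using the white-to-pial link vectors, which possibly lie closer to the direction of the cortical columns.

The part I must get right is the bookkeeping. I need surfaces in which white vertex i matches pial vertex i, and two independent decimations would scramble that. So I'll delete about nine in ten pial vertices, keep the identical subset of white vertices and copy the faces across.

Sources stay at the white positions. For each one, I'll subtract the white coordinate from the pial coordinate and divide by the length of the result. Then I'll rebuild the lead fields so that the script can't load stale ones. Our routine scans will do.

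I'm dropping the smoothing job and using link vectors for both eyes' responses.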